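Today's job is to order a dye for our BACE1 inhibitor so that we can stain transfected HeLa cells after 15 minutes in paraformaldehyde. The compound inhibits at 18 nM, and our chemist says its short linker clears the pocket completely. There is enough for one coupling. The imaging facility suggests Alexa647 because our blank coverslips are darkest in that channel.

A dark channel is useless to me if the probe will not bind. The dye will be half the molecule, and even outside the pocket it can swing potency about a hundredfold. With the cyanine Alexa647, I risk staining that works live and vanishes in fixed cells. I will order the rhodamine Alexa488. Since support for that choice covers little chemistry, I will measure the product's IC50 next to the parent's, then stain fixed and unfixed coverslips together, with controls preblocked by about 2 µM unlabeled inhibitor.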